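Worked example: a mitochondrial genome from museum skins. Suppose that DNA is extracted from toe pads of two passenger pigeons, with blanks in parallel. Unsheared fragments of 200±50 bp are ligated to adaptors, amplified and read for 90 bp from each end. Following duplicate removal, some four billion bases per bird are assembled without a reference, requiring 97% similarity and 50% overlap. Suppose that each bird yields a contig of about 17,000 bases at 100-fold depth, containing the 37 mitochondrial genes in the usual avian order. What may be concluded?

A 17,000-base contig at 100-fold depth contains 1.7 million sequenced bases, or about 19,000 reads. That is only 0.04% of each dataset, a plausible mitochondrial share. With a nuclear genome of roughly 1.3 billion bases, nuclear depth is at most about threefold. A nuclear insertion of mitochondrial DNA would therefore assemble in short pieces, and would need some thirty copies to mimic the observed depth. An organelle origin is much more likely.

Degradation could matter if assembly required long fragments to link reads. Here, however, a read starts about every base, and the 50% rule demands only 45 bases of overlap, so each read has dozens of qualifying neighbours extending it. The 200 bp fragments supply pairs, but even single 90 bp reads would assemble non-repetitive sequence at this depth. The 97% threshold permits about one mismatch in 45 bases or two in 90, whereas sequencing error and deamination together probably average roughly one or fewer per read. Some reads will be rejected, but plenty remain, and scattered damage will be outvoted.

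The one place where fragment length does run out is a tandem repeat longer than about 200 bases, as can occur in pigeon control regions. Such an array could be collapsed, changing the apparent length by perhaps hundreds of bases without affecting the genes. Recovery of all 37 genes in the usual order, without a reference to impose it, argues against gross misassembly.

Provided that the blanks are clean, it may be concluded that an essentially complete mitochondrial genome has been recovered from each bird, with the standard avian gene arrangement and a consensus suitable for comparative analysis. Short-read sequencing of these skins was sufficient without enrichment or a reference. The exact length of any control-region repeat array remains provisional.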